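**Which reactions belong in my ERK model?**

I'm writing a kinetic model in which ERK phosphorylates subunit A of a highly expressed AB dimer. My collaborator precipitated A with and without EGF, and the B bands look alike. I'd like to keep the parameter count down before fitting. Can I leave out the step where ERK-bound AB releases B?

Those bands sum all cellular dimers, and ERK may occupy very few. If 1% are occupied and half release B, the band dims by an invisible 0.5%. Your data therefore can't justify deleting the step.

Ask for a total ERK pulldown under both conditions, blotted for ERK, A and B. Lower B/A with constant A/ERK supports keeping the reaction, although ERK preferring free A would also fit. If A and B decline proportionally, ERK is binding fewer dimers. This requires binding that survives washing, so check recovery against IgG.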